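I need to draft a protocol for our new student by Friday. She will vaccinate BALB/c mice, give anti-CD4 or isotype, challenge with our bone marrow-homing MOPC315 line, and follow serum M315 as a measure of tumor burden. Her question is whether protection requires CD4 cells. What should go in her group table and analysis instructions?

First I'll add two unvaccinated, challenged groups, one on anti-CD4 and one on isotype, dosed alongside the rest. Anti-CD4 seems to hold this myeloma back in vaccinated mice, so low M315 could conceal lost protection even with perfect depletion.

If M315 rises more slowly under anti-CD4 in those added groups, she should try giving naive mice T cells from vaccinated donors, either whole or with CD4 cells sorted out, before an antibody-free challenge. That may not work, so she'll start small.

Her analysis instructions will say to record unchanged or better protection as inconclusive until an opposing antibody effect is excluded.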